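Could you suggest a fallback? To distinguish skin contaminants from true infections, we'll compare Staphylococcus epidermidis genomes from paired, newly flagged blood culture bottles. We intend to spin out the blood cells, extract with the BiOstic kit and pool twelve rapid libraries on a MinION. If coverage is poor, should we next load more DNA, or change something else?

Loading more means adding more of everything in the tube. When something in a preparation interferes with detection, a bigger dose can make matters worse. PCR for a mycoplasma in sheep nasal swabs behaves this way: undiluted extracts miss carriers that tenfold dilutions find.

In your plan, I'd suspect the preliminary spin. Even BiOstic extracts can fail on flow cells after that step, probably because contaminants come through. Extra DNA could then cost you more pores, and you might wrongly decide that the bottles held too few bacteria.

Instead of adjusting the dose, drop the spin, preferably from the outset. These bottles already give 60–70% microbial sequence, so removing host cells can improve yield only around 1.6-fold. Begin the kit's own protocol, inhibitor removal included, on 1–1.5 mL of untouched broth. Give extracts with A260/230 below 2.2 a 1.8× bead cleanup, and withhold any that still fail. Keep to 200 ng per barcode and screen out human reads afterwards.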